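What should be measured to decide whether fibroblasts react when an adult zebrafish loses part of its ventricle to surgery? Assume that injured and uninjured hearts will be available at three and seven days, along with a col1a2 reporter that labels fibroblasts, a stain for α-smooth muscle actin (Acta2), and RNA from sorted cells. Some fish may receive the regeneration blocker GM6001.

Each stained cell outside vessels either carries the reporter or lacks it, so total Acta2+ cells = double-positive cells + Acta2-only cells. In resected adult zebrafish, fibroblasts respond without detectably raising the first term, while GM6001 raises the second. Hence a flat total cannot exclude activation, and a higher total cannot demonstrate it.

We therefore need quantities that do rise with the response. Count reporter-positive cells, and measure the activation genes postnb and fn1a/b in fibroblasts plus epicardium (the heart's surface layer), against uninjured controls. Separate the two terms by co-labelling before calling any Acta2+ cell a fibroblast.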